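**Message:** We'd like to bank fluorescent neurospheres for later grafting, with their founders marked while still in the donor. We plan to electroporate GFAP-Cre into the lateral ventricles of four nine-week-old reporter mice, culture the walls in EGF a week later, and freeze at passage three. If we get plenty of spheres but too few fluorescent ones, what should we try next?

**Reply:** You would be treating a tissue from one side and harvesting all of it. When a treatment lands unevenly, the spared cells keep doing their job and can dominate what you collect. In mouse retina, for instance, Rx-cre can delete a gene fully on the side nearest the nose but patchily elsewhere, so sampling the wrong region makes the gene seem partly dispensable.

Your spheres would come from the spared cells. You might read that as low efficiency and spend more donors on it, without filling the bank.

Electroporation in adults chiefly marks the ependymal lining and all but bypasses the sphere-forming lineage, probably because of where the plasmid enters. Nestin or CAG promoters won't fix that, nor will an eight-week chase. Fluorescent clusters stall at 5–10 cells, even with FGF2 or LIF, and vanish on passaging.

I would switch now to GFAP-CreERT2 reporter donors given tamoxifen. Try about three, count full-sized fluorescent spheres, and verify that they passage. Divide the number you need by the yield per mouse to get your donor number.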